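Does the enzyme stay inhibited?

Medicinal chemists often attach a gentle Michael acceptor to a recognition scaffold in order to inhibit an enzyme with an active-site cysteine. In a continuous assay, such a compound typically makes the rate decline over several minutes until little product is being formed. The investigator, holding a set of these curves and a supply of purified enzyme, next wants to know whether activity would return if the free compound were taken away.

Such curves arise as enzyme accumulates in inactive states, for which a working model is E + I ⇌ EI ⇌ EI* → E–I. The tight complex EI* can still dissociate, whereas the covalent product E–I cannot. The assay sees no difference between them, and so it may flatten in minutes although the last step needs hours. Diluting at that point releases active enzyme and makes a slow inactivator appear reversible.

The remedy is to compare jump dilutions after short and long preincubations. Hold enzyme with excess inhibitor, typically 100 nM with 500 nM, for 1 hour and for 12 hours. Prepare a vehicle control and known reversible and irreversible inhibitors for each duration. Matching the ages matters because spontaneous enzyme decay would otherwise count as inactivation.

Dilute each mixture 100-fold into substrate at roughly five times Km. Where the product trace curves, fit

P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k,

in which the rate moves from vᵢ to vₛ with rate constant k over time t. Recovery, R, is vₛ divided by the rate of the equally aged control.

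Substantial, unchanging recovery supports reversibility over the period examined. Recovery that declines towards zero provisionally indicates slow irreversible inactivation, while negligible recovery throughout indicates irreversibility on that timescale. Early recovery alone settles nothing. If the decline is unfinished, sample later, estimating the wait from the slope of ln R against preincubation time on the assumption of first-order loss.

The slow chemical step is an inference, since incomplete initial binding can also raise early recovery and some reversible inhibitors recover very little. Inspect traces for upward curvature, and use native mass spectrometry after removing free inhibitor to seek an adduct stable at high collision energy. Twelve hours is merely a starting point and demands stable reagents. Test each enzyme and compound separately, and always quote the preincubation time.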